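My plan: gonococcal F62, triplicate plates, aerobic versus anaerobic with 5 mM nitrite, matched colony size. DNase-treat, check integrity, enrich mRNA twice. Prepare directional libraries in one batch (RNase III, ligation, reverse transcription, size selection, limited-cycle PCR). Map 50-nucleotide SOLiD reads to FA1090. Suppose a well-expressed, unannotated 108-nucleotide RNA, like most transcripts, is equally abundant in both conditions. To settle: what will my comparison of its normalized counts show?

A 108-nucleotide RNA could be recovered quite differently from a typical mRNA. Column cleanups can lose short molecules, RNase III cleavage and ligation depend on structure and end chemistry, and size selection may discard small fragments. However, the comparison is between the same sequence in two conditions, so a shared recovery bias cancels in the ratio. To create a false twofold change, recovery would have to differ twofold systematically between aerobic and anaerobic samples. That is unlikely with intact RNA and libraries prepared in one batch. Near-total loss would prevent measurement, but a well-expressed RNA of this length should supply enough intact molecules or usable fragments for 50-nucleotide reads.

Normalization is the other plausible concern. Anaerobic growth with nitrite strongly induces genes such as aniA and norB, and two rounds of enrichment may leave different amounts of residual rRNA. Either could change the fraction of reads available to an unchanged transcript. For induction alone to halve that fraction under total-count scaling, the extra transcripts would have to occupy about half the anaerobic library, which is improbable for a limited set of responsive genes. Residual rRNA can vary more, but its reads can be excluded. Because most transcripts are unchanged, median-of-ratios or TMM normalization has a sound baseline and corrects both effects.

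The comparison should therefore show approximately equal normalized counts, with a fold change near 1, a log2 fold change near 0, and no significant differential expression beyond an occasional chance call. Since the RNA is unannotated, its strand-specific interval in FA1090 must be added to the counting features, using identical boundaries for all six libraries. Its counts may misrepresent its abundance relative to other RNAs, but the aerobic versus anaerobic comparison should correctly report no change.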